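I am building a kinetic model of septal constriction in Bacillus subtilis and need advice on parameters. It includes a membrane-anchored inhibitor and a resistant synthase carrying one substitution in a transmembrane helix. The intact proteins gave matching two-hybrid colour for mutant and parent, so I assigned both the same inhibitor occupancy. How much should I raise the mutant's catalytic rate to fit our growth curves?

Leave the rate alone until you have checked occupancy. A helix substitution can eliminate recruitment without changing full-length two-hybrid colour, so your fit could turn absent inhibitor into faster catalysis. With the allele at its native locus, count the fraction of independently marked rings containing fluorescent inhibitor, confirming comparable amounts of intact fusion. Repeat the two-hybrid using a stable inhibitor segment that localizes alone, if one exists. If both readouts fall and inhibitor-free cells have normal length, model reduced recruitment. Neither readout supplies a binding constant.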